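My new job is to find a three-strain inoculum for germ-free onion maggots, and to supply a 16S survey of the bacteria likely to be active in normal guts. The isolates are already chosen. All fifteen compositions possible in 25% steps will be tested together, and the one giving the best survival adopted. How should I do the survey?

RNA suits a question about activity, though I hesitate when a survey sits beside a recipe. Cells carry unequal amounts of rRNA, so read shares copied into cell shares can oversupply one member, and may leave larvae worse off than having no bacteria. Labs' results are mixed on how RNA and DNA profiles differ, so if the survey were setting my ratios, I'd default to DNA and check the mixture in larvae.

But all fifteen compositions get tested whatever the reads say. RNA may well exaggerate a genus, and survival will still pick the same winner. I'll extract RNA from replicate gut pools, reverse-transcribe it, sequence V3–V4, and report the profile as a guide to likely activity.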